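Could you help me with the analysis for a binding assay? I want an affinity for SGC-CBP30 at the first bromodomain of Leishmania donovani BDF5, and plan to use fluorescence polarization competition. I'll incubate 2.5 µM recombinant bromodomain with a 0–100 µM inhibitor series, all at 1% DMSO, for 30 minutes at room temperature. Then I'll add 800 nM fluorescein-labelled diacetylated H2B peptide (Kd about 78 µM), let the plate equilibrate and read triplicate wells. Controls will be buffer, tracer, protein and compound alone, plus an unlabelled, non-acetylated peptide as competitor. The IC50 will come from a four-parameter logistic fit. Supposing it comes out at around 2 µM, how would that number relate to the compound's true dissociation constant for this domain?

If I ended up with the wrong affinity despite clean controls, I would suspect the step where IC50 becomes Kd. My first thought is that the weak tracer inflates the IC50, but competition contributes only a factor of about 1 + 0.8/78, or 1%. Cheng–Prusoff would therefore return almost exactly 2 µM.

However, that equation assumes that free inhibitor equals added inhibitor. With 2.5 µM protein, halving the tracer signal means occupying about half the sites, which consumes roughly 1.25 µM compound. That is most of the IC50, and none of the controls would reveal it. Even an infinitely tight binder would give an IC50 near 1.25 µM.

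Could I simply use less protein? Only about 2.5/80.5, or 3%, of the tracer is bound already, giving a window of roughly 5 mP. Lowering the protein would erase it, so the weak tracer does limit resolution indirectly. Even as planned, a small drift could move the midpoint appreciably.

I would therefore read 2 µM as an overestimate of Kd. Here IC50 is approximately Kd plus half the active protein concentration, giving a Kd of roughly 0.7 µM. That subtraction is fragile: an IC50 of 1.5 µM would imply about 0.25 µM, while half-active protein would imply about 1.4 µM. I would report the IC50 with its conditions, fit an exact competition model that includes depletion, and describe the affinity as probably submicromolar. For a firm Kd, I would use calorimetry or a tighter tracer that allows much less protein.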